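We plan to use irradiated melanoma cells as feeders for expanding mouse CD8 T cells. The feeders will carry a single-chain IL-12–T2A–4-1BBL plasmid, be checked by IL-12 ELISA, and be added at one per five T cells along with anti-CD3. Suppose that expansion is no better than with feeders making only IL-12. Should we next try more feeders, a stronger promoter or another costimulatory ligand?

All three options assume that the last product of a linked reading frame gets to where it works. That is uncertain when a secreted protein precedes one anchored with its N-terminus inside the cell. Display of the second can collapse while release of the first carries on. One unproven explanation is that the earlier signal peptide docks the ribosome at the endoplasmic reticulum in a way that hinders the later anchor's insertion.

In your feeders, the vulnerable product is 4-1BBL, a type II protein that can all but vanish from melanoma cell surfaces when encoded after IL-12 and T2A. Poor expansion would then tempt you to abandon a ligand that your T cells had barely encountered. More feeders or more transcription would probably supply mostly extra cytokine.

I would stain intact feeders for 4-1BBL and move the ligand to the front of the frame. Retain its own anchor, remove its stop codon, and follow it with T2A and IL-12 bearing the p40 signal peptide. Compare this with separate plasmids at equal total DNA, using flow cytometry and ELISA at about 48 hours, then repeat the expansion. The T2A tail may weaken the ligand, so if activity remains low, blot for uncleaved product. Don't return the ligand to last place to spare its C-terminus, because getting it onto the surface matters much more.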